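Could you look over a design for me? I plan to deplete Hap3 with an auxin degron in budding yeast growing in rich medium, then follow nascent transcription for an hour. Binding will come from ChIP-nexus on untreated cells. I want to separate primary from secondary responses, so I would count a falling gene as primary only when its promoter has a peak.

Your secondary class rests entirely on absent peaks. Even high-resolution maps overlook occupied sites: ChIP-exo can lose about a third for Hap2/3/5, and genes beside those sites need the complex about as often as genes beside detected ones. Don't assume ChIP-nexus is exempt.

Count how many established targets you recover, then consult another good ChIP dataset. It may restore most misses, though two blanks cannot rule out binding. Keep falling genes with a proximal CCAAT motif as candidates. If established targets also stay absent, footprint or mutate the motif before calling any candidate secondary.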